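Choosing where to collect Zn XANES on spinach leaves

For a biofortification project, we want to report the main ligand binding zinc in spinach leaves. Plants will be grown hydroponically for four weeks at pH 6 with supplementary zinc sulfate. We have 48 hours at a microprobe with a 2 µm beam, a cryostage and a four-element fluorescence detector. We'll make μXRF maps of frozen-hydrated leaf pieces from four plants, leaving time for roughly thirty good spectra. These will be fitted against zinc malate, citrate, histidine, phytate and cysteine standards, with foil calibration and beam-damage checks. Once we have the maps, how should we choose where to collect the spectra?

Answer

Your maps will probably show a few bright spots and veins against a dim background, and the bright places will give the nicest spectra. But naming the main ligand means accounting for most of the leaf's zinc. If spots covering 1% of a map are twenty times brighter than everything else, they hold only about 17% of its zinc. They may also be bright precisely because their chemistry is unusual, as with a phosphate-rich precipitate. Thirty excellent spectra from them could identify the wrong ligand.

Could the dim tissue be too weak to measure? With four detector elements it will be slower, but supplemented plants help, and you can merge weak scans from comparable tissue. Could thickness mislead you? Veins look brighter partly because the beam crosses more material, but that is still zinc belonging in your inventory, and zinc fluorescence escapes a thin lamina reasonably well. Redistribution and radiation damage worry me less, given frozen-hydrated samples and your existing checks.

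The other issue that survives is specific to spinach, which is rich in oxalate. Without that standard, a fit could assign zinc oxalate to malate or citrate and still look respectable. Those carboxylate spectra resemble one another, so the defensible answer may be a ligand class.

I would divide each map into diffuse lamina, veins and hotspots, sum the background-subtracted zinc counts in each, and allocate seven or eight spectra per plant in proportion to those totals. Pick positions randomly within each class, accepting fewer, longer measurements where counts are low. Then weight each class's normalised average by its share of the zinc, treating the four plants as your replicates. If hotspots really do hold most of the metal, this scheme will send you there anyway.

Hotspot bias is only a risk until you see the maps, but I'm confident that sampling by share of total zinc suits your question. The one addition I'd make before travelling is a zinc oxalate standard.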